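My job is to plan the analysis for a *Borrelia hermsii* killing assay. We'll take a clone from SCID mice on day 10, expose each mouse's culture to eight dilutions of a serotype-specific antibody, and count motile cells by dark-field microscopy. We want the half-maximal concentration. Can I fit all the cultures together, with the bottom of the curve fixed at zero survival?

Fixing that floor asserts that all descendants of a susceptible cell remain susceptible, never having met the agent. But variants can appear before any exposure, simply because the process that makes them runs unbidden.

Any spirochete that has switched Vmp should escape this antibody. Survival would level off above zero, perhaps differently for each mouse, and my forced fit would understate potency.

So the material comes before the model. Even without host antibodies, I should expect detectable serotype mixtures in most day-10 cultures. That finding is thinly supported and not fully explained, and gives me no variant fraction to subtract. I'll ask for earlier collection and brief outgrowth, piloting from day 3, since its clean record belongs to immunocompetent mice. We'll check every culture's vmp expression locus against the inoculum by digest and trace. I'll combine only those that pass, and estimate the floor before fixing it.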